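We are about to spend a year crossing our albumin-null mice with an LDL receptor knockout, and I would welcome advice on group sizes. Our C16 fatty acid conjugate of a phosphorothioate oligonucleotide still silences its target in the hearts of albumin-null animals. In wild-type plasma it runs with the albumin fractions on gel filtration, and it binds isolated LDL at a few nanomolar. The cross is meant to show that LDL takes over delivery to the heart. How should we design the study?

Hold the breeding until you know that the compound actually moves onto LDL. It may well stay at 60–80 kDa, in which case the cross would test a handover that barely happens. LDL particles are scarce, and your backbone also binds histidine-rich glycoprotein (HRG) tightly, with or without the lipid. Because HRG elutes near albumin, running with the albumin fractions does not identify a carrier.

1. Widen the binding panel to albumin, HRG, transferrin, HDL and LDL. Determine each Kd by fluorescence polarization, using 2 nM of the conjugate and, separately, its unconjugated parent.

2. Convert affinities to shares. With C as molar binding-site concentration, calculate w = C/Kd and then w/(1 + Σw). For illustration, with one site each and a Kd of 4 nM for both, 0.1 µM LDL scores 25 while 1 µM HRG scores 250.

3. Recalculate for your null mice, omitting albumin and measuring the rest, since many plasma proteins can rise about twofold. Total the shares by elution window.

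4. Run whole plasma from both genotypes beside free probe and the unconjugated parent, and titrate each plasma for overall affinity. Include concentrations reached after dosing, because a scarce carrier may saturate. Remember that the column can miss complexes that dissociate quickly.

5. If the peak remains albumin-sized, remove HRG selectively and restore it. It is a plausible but unconfirmed carrier, and the evidence from albumin-null plasma is limited, so test other candidates if the peak is unaffected.

Size the cross only if a substantial share appears with LDL. Otherwise, use the animals to test transport routes, such as caveolin-1 and FcRn. Muscle potency can fall severalfold without caveolin-1, while the case for FcRn is less certain. Finally, preserved silencing does not mean that albumin is unimportant in normal mice, since another protein may simply be standing in for it.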